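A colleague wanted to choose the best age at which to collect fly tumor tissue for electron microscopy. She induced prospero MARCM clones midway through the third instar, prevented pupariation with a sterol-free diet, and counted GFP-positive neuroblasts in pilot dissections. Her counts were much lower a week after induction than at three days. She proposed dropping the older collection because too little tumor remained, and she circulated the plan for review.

A cell shows MARCM GFP only while it keeps making the protein, whatever its genotype. In larvae held back this long, late-induced prospero neuroblasts settle into a quiescent-like state, and many stop showing GFP although Miranda persists. The tissue she wants may therefore still be there.

Before cancelling anything, she should stain whole nerve cords of both ages for Miranda, GFP and DNA. Working from Miranda alone, she should trace each connected mass of excess neuroblasts through the stack and count its cells, including masses with no green at all. Controls of equal age and diet will show where the isolated normal neuroblasts sit, so she can omit them. Only then should she score GFP. One minus the green fraction is the share that her original approach misses.

Steady Miranda totals would justify keeping the older collection, whereas falling totals would call for death and differentiation assays. Treating each mass as a clone remains an inference, so she should induce sparsely and verify that uninduced siblings have no such masses.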